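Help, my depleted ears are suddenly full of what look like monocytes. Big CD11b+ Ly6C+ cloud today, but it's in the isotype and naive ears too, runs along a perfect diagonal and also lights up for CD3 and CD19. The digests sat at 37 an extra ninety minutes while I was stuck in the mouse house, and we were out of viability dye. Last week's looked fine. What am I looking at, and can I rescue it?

You're almost certainly looking at dead and dying cells from the long digest. They autofluoresce and bind antibodies nonspecifically, which explains the diagonal, the impossible marker combination and the affected controls.

For a partial rescue, gate out low forward scatter debris and doublets, then exclude CD3/CD19 double positives and anything bright in an unused channel. Apply identical gates throughout, and see whether the naive ears now resemble last week's. If unfixed sample remains, borrow DAPI or 7-AAD and rerun it now.

If the controls clean up, treat the data as qualitative, since cell types die unevenly. Otherwise, repeat it. Next time, include viability dye and Fc block, and if you're delayed, have someone add cold buffer with serum and EDTA and put the digests on ice.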